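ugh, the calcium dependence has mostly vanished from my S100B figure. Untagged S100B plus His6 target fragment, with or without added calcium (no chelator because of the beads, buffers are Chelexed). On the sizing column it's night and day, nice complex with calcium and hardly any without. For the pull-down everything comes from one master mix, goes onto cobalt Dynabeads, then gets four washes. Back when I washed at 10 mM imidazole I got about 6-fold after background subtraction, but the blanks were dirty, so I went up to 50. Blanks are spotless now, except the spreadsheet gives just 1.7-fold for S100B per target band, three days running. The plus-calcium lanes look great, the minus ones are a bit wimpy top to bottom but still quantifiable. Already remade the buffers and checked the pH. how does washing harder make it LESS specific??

Your calcium dependence is probably intact, and dividing by the target band is hiding it. The clue is that the minus lanes are wimpy top to bottom: with one master mix, the same amount of target went into every tube.

Washing at 50 mM imidazole can strip target from cobalt, and bound S100B may help it stay on. One possible reason is that S100B is a dimer, so with calcium it can hold two target fragments, giving the complex two His tags to grip the cobalt. Without calcium, what survives would be enriched for the little complex that did form, so S100B per target looks high. Losing about 70% of the target in those lanes would be enough to turn 6-fold into 1.7.

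You can check today by plotting the target and blank-subtracted S100B bands separately from your existing gels. Target input was fixed, so compare S100B with and without calcium directly, as a semiquantitative measure of binding. I'd expect roughly even target at 10 mM, but calcium-dependent target recovery at 50. Then run target with and without S100B, each with and without calcium, keeping the unbound fractions and washes:

- If target washes off unless both S100B and calcium are present, its recovery depends on binding, so it can't serve as a loading control. Gentler washes should help.
- If calcium changes recovery without S100B, which is less likely, it's affecting the target or beads directly, and I'd change the capture method.

For the next attempt:

- Try 10, 20 and 30 mM imidazole, and take the highest that leaves the target bands equal.
- Tackle the background with 0.02% Tween-20, fewer beads and a fresh tube at the last wash.
- Keep washes short and identically timed, with calcium in the plus washes throughout.
- Load equal eluate volumes and include S100B-only blanks in both conditions, since calcium makes S100B stickier.

If no wash gives both clean blanks and even target, put biotinylated target on streptavidin beads, which also lets you use 1 to 2 mM EGTA for a proper calcium-free control. I'd leave the 1.7 out of the figure and show blank-subtracted S100B with recovered target alongside. Your earlier 6-fold is more credible than the 1.7 if its target bands were even, and it agrees with the column.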